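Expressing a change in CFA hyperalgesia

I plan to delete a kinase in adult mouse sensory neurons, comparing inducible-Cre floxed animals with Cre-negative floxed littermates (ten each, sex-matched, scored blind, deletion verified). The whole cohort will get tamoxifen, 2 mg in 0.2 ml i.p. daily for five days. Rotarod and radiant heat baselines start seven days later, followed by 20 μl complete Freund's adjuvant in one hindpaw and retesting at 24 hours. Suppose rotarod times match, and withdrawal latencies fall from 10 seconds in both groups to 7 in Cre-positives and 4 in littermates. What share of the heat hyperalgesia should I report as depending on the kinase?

Let's put the two falls on the board. Littermates go from 10 seconds to 4, losing 6, while Cre-positives go from 10 to 7, losing 3. Deletion therefore appears to remove 3 of the 6 seconds. Now we imagine that this answer proves wrong, and work back to what our controls could have missed.

We might suspect tamoxifen, since a week may not clear all its effects on sensitivity or inflammation. But both groups get the same course, their baselines and rotarod times match, and the littermates develop strong hyperalgesia. Tamoxifen alone cannot create a 3-second gap between equally dosed groups.

What the littermates don't share is activated Cre, which can stress cells. To fool us, it would have to halve inflammatory sensitisation while leaving normal heat detection and coordination intact. Tamoxifen-treated Cre-positive mice without the floxed allele would test that directly, but so large and selective an effect is much less likely than an effect of the verified deletion.

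Lastly, no control checks our scale. Skin warms quickly at first and then more slowly, so seconds are not proportional to threshold temperature. If we roughly take warming to follow the square root of time, latencies of 10, 7 and 4 become 3.16, 2.65 and 2.00. The falls are then about 0.52 and 1.16, a reduction of roughly 55%, which barely changes our answer. With equal baselines, using percentage changes makes no difference either.

We should report that deleting the kinase in sensory neurons reduced heat hyperalgesia by about 50%, defined as the fall in withdrawal latency 24 hours after adjuvant and calculated as (6 − 3)/6. We give the raw latencies alongside, and say that about half of the response, on this measure and at this time, depends on the kinase.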